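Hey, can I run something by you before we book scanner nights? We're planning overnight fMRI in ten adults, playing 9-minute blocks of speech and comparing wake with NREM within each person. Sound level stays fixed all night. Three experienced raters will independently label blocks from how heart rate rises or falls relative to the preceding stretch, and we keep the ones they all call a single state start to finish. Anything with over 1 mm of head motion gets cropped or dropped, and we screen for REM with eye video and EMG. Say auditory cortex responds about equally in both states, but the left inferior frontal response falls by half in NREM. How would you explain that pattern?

Let's draw the pathway first, with sound reaching auditory cortex and then passing through temporal language areas to left inferior frontal cortex. Our first stage responds normally while a later one weakens, so we need something that affects them differently.

Before crediting sleep, we should ask what our labels mean. Heart rate also falls in quiet wakefulness, and three raters reading the same trace can share a mistake. Some of our NREM blocks will probably contain wakefulness or brief arousals, even with the REM and motion screens. But mixing states pulls the two conditions together. If a fifth of our NREM time were really wake, an observed 50% drop would imply a true drop of roughly 60%. For the true frontal response to be zero, about half that time would have to be wake. That seems unlikely in unanimously labelled overnight blocks, although we can't measure the fraction without EEG. Modest mixing would also hide only a small auditory decline.

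Could we instead be seeing a general change in blood flow responses, or less sound getting in? Either would have to halve the frontal signal while sparing auditory cortex. With the level fixed and the auditory response intact, neither is a good candidate for the whole effect.

So we'd read this as sleep attenuating speech processing more strongly at higher levels of the hierarchy. Sound still gets through the thalamus and drives auditory cortex, but NREM weakens the sustained communication between cortical areas that supports integrating words, attending and holding sentences in memory. We'd expect temporal language areas to fall somewhere in between. We should treat the halving as a probably conservative estimate, and we shouldn't take the remaining response as evidence of comprehension during sleep. We can book the nights for this comparison, adding EEG if we want to interpret that remainder or separate NREM stages.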